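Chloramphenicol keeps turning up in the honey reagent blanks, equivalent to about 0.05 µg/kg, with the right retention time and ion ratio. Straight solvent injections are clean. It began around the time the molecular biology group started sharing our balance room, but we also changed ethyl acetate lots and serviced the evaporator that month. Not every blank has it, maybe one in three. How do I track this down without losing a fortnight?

My first suspect is the shared balance room. Molecular biologists weigh chloramphenicol in milligram amounts for selective media, while your blanks contain only a fraction of a nanogram, so stray dust would easily explain sporadic hits. The evaporator comes next, especially if particular needles are contaminated. The ethyl acetate is least likely, because a bad lot should affect every blank.

Ask the group today whether they use it, and check whether past positives share an evaporator position. Then run these in one batch:

- Swab the balance, bench, spatulas, door handle and shared reagent containers with methanol-dampened swabs. Include an unused swab, and inject these last, diluted, since they may be very strong.
- Evaporate a known clean solvent at each evaporator position, recording the numbers. Repeatable hits at certain positions implicate the needles.
- Concentrate your usual volume of the old and new ethyl acetate in triplicate on different equipment. Direct injection could miss a trace that evaporation concentrates.
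- Prepare ten full blanks as usual, and ten with unopened reagents and disposables kept away from the balance room. You need that many because three blanks would all be clean by chance about 30% of the time.

That should give you a lead in two or three days. If the room is responsible, move your weighing elsewhere, replace opened salts and consumables, wet-clean with detergent and then methanol, and swab again. The lasting fix is a separate balance and utensils for antibiotic powders. For the evaporator, sonicate or replace the needles and clean the manifold. For the solvent, change lots.

If everything is negative, test shared glassware, pipettes and your own standard-handling area, and ask discreetly whether anyone uses chloramphenicol eye drops or ointment.

Meanwhile, hold low positives and review those reported since this began, as 0.05 µg/kg is a third of the EU reference point for action of 0.15. Do not subtract such an erratic blank. Re-extract affected samples from the original jars once you have about ten consecutive clean blanks.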